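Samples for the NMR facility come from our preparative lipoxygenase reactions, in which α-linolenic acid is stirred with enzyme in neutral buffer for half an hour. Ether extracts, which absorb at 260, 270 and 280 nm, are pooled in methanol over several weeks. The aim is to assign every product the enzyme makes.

1. Pool in dry acetonitrile under argon at −80°C instead. Unlike leukotriene A4, the 15,16-epoxytriene apparently can outlast incubation and extraction, and methanol slowly converts it into two 9-methoxy-16-hydroxy diastereomers.
2. Leave one portion in methanol. A 1:1 pair with methoxy signals growing only there indicates surviving epoxide.
3. Label that pair as artifacts and count it toward epoxide formation, because diols alone underestimate it.
4. Compare fresh and stored material, because acetonitrile storage is untested and survival is inferred from a single enzyme system.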